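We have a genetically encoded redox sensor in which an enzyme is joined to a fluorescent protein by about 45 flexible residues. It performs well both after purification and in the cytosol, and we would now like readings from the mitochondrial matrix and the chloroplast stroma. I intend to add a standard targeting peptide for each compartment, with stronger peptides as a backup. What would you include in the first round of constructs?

Put a shortened linker ahead of the stronger peptides. A long flexible linker can prevent organelle targeting while leaving cytosolic and in vitro performance intact. For each compartment, build your main construct with about 30 linker residues, and compare it with the original using the same standard peptide. Add a third length if you can, since excessive shortening may disrupt domain contact. Keep a version that both overlaps an organelle marker and still responds to its analyte. This guidance comes from a single sensor, so let that comparison settle your final length.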